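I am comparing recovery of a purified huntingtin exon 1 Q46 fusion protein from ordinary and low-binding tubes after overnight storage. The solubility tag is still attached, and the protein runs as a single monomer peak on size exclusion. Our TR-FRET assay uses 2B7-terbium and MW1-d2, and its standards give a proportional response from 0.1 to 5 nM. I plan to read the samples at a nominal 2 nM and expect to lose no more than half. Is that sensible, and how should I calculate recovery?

Yes, 2 nM is sensible, and you can proceed as planned.

Low nanomolar samples cause trouble when recombinant huntingtin aggregates are measured by TR-FRET with a pair such as MW8/MW8. That assay needs more than roughly 40 nM monomer equivalents and is normally started at several hundred nanomolar. You have soluble monomer and a pair that recognizes two different sites on it, so the aggregate limit does not apply. Your standards already cover the range you need, since losing half would leave 1 nM, ten times your lowest standard. Raising the concentration to hundreds of nanomolar would take you far beyond the curve and could cause antigen excess.

1. Fill at least three tubes of each type from one stock, using the same volume and concentration. Store them together overnight.
2. On the day of the assay, prepare a reference from a fresh aliquot of that stock. Dilute the reference and stored samples by the same factor, chosen to put the reference at 2 nM in the well.
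3. Prepare your usual standards from 0.1 to 5 nM and several blanks in the same assay buffer.
4. Add your established antibody mix, keeping the well volume and incubation time that you used for the earlier standards. Read at 665 and 615 nm.
5. Calculate the 665/615 ratio, subtract the mean blank and interpolate each concentration from the standards on that plate.
6. Read one sample at a further twofold dilution. Its corrected signal should fall by about half, confirming that the sample behaves like the standards.
7. Calculate percent recovery as 100 times the stored concentration divided by the reference concentration. Average the wells for each tube, then compare tube types with tubes as the replicates.

If a sample unexpectedly falls below your lowest standard, repeat it with less dilution and correct for the new factor.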